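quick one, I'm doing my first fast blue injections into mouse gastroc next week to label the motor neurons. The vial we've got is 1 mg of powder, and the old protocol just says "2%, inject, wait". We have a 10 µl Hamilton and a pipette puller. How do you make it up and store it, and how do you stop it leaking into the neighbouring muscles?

Add 50 µl of sterile water to your 1 mg to make 2%. Spin the powder down before opening, then vortex and briefly sonicate if it stays clumpy. Store 5 µl aliquots in the dark, at 4°C for next week and at -20°C for later. Remix and briefly spin before loading.

Leakage mostly comes from too much volume delivered too fast, so start with 1 µl per head of gastrocnemius. Seal a pulled pipette with a 40 to 60 µm tip onto the Hamilton and backfill with mineral oil, excluding bubbles. A 33 gauge needle also works if the glass clogs.

Under anaesthesia and analgesia, expose the muscle, keeping its fascia intact. Advance 2 to 3 mm along the fibres into the upper belly, staying shallow because plantaris and soleus lie underneath. Inject over a minute, wait another minute or two, and withdraw slowly. Blot, rinse with saline and blot again before closing. If it still wells up, split the dose between two sites.

Allow five to seven days, perfuse with 4% paraformaldehyde, and examine 30 to 50 µm sections spanning L3 to L6 under UV excitation.

Pilot two mice and check their neighbouring muscles for fluorescence. If spread persists, apply the dye to the cut gastrocnemius nerve branches instead.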